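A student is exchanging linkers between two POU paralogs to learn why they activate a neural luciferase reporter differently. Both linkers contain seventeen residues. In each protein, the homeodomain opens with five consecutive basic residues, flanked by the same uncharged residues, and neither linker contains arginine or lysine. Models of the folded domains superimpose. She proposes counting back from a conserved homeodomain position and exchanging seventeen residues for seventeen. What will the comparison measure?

At matched expression, a difference in luciferase signal reflects whatever sequence changed. The question is therefore whether her cut transfers anything besides linker.

Counting back from a shared position passes through each parent's basic cluster. If the donor's is longer, a cut placed at the start of the recipient's falls inside the donor's. The number of cluster residues imported equals the donor's cluster length minus the recipient's. In that case, a gapped alignment and separate cut positions would be needed.

Here both clusters have five residues, so the number imported is 5 − 5 = 0. Their identical uncharged neighbors also leave no doubt about where they begin. The same count reaches the same boundary in both proteins, and her design is right as proposed.

She should exchange the seventeen residues between the upstream domain and the cluster, verify the clone by sequencing, and measure normalized luciferase beside wild type at comparable protein levels. Additional boundary variants are unnecessary. A reproducible difference will measure the effect of replacing the linker on this reporter.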